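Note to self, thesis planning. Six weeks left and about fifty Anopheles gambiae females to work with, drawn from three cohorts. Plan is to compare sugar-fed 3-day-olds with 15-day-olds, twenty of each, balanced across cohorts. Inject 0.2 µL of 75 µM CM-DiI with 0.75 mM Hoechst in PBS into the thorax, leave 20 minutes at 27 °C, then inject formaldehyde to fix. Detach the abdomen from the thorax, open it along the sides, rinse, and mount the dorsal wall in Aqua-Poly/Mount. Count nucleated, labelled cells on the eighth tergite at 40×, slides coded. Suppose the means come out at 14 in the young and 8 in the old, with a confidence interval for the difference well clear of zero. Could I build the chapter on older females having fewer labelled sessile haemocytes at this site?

A cell enters my count if it takes up CM-DiI, shows a nucleus and stays on the tergite through rinsing. I need to consider whether anything in that chain would make the proposed statement misleading.

Dye delivery comes first, since circulation can change with age. But 0.2 µL is a substantial volume for a mosquito, and twenty minutes allows many passes of haemolymph through the abdomen. CM-DiI enters membranes without requiring phagocytosis, so reduced phagocytic activity in old females should not in itself make cells disappear. Somewhat dimmer cells would still count, and nothing here suggests wholesale labelling failure. My claim is also explicitly about labelled cells.

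Could other things pass for haemocytes? Dye precipitates lack nuclei. Fat body and pericardial cells are generally distinguishable by size and position at 40×, and injected CM-DiI preferentially labels haemocytes. Autofluorescent material accumulating with age would more readily inflate the old count than produce this drop. The aqueous mount avoids the solvents that extract membrane dyes.

Then there is loss during handling. I fix before cutting, which should hold attached cells in place, while rinsing removes the free ones that I intend to exclude. Both ages get the same dissection, and the tergite is a defined piece of adult cuticle that does not grow with age. Cells might have moved elsewhere or into circulation, but that would explain a local decrease without contradicting it. Selective survival to day 15 would likewise affect the explanation and leave the comparison intact.

With cohorts balanced, slides coded and twenty females per age, 14 against 8 is a reduction of about 43%, and the interval is clear of zero. Given that result, I would be confident building the chapter on older sugar-fed females having fewer labelled sessile haemocytes on the eighth tergite, and I will go ahead as planned.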